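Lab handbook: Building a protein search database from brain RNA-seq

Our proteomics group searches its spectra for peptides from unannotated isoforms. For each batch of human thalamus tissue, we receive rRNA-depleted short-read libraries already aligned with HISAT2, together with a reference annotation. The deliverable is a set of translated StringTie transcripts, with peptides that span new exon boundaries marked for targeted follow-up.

1. **Run EASTR on every alignment file before assembly.** HISAT2 can split an imperfectly matching, unspliced read between neighboring repeats. The resulting false intron can become a fictitious peptide. Intron-rich libraries are especially vulnerable, and these junctions can be canonical and reproducible, so read thresholds will not protect you.
2. **Remove alignments supporting flagged junctions.** EASTR tests whether the sequences around the two splice sites resemble each other, then checks their genomic copy number and whether the joined sequence also exists unspliced. Do not substitute a repeat mask, which would discard real junctions.
3. **Screen the guide annotation too.** Catalogs contain suspect introns that can steer the assembler toward the same errors.
4. **Check the removals.** Nearly all should be unannotated, and they should score poorly in SpliceAI. This matters because flags mark probable artifacts, with little experimental validation behind them.
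5. **Assemble before and after filtering.** Reference transcripts should barely change. Inspect losses in tandem gene families, where real exons resemble each other.
6. **Translate only the filtered assembly.** Surviving junction peptides remain candidates until confirmed.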